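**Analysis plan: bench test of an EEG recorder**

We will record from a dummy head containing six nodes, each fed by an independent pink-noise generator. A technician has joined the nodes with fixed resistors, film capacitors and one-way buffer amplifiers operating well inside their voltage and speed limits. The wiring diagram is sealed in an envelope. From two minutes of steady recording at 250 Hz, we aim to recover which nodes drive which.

**Choice of measure.** Partial directed coherence (PDC) needs a cross-check when couplings may be nonlinear, as in living brain tissue. A few such couplings can generate widespread false edges that survive surrogate testing. Our resistors, capacitors and unsaturated buffers form a linear circuit driven by noise, so that cause is absent. PDC will be our only connectivity measure.

**Estimation.** The Bayesian information criterion will set the order of a multivariate autoregressive model. Using its coefficient matrices A_m, we will calculate A(f) = I − Σ_m A_m exp(−2πifm/250). PDC from node j to node i is |A_ij(f)|²/Σ_k|A_kj(f)|². Each edge will be tested at the 5% level against 200 phase-randomised surrogates.

**Calibration.** Because reports of these measures' reliability vary between groups, the analyst will simulate 100 recordings from a known circuit, matching our length and spectra. Absent edges should be detected in roughly 5% of runs or fewer.

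**Reporting.** We will record the significant edges as our answer, however dense the network, and then open the envelope.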